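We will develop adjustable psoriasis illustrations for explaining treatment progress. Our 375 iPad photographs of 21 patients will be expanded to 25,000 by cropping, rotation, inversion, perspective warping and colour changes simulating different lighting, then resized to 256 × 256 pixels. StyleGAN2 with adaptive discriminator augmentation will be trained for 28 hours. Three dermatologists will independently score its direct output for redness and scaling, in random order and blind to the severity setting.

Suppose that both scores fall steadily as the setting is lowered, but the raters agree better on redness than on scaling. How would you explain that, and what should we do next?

I start with what each score requires. Redness is a broad colour difference between plaque and surrounding skin, which survives resizing well. Scaling depends on fine flakes, edges and apparent thickness, which are partly lost at 256 × 256 pixels and can resemble glare. It is also harder to grade from a photograph without touch or a change of viewing angle. I would therefore expect better agreement on redness even with real images at this size.

Could the small training set be distorting colour or texture? The 25,000 images still represent only 21 people, so limited variety and some memorisation are plausible. But to undermine this result, distortion would have to make three blinded dermatologists see an orderly change in both signs that doesn't resemble psoriasis improving. Adaptive augmentation is designed for limited data, and plaques are fairly repetitive subjects. Some smoothing of scale seems likely, but wholesale misrepresentation seems much less so.

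I also wonder about the simulated lighting, since colour changes made before training become part of what the generator learns. A colour cast could mimic falling redness if it tracked the setting. However, those changes were presumably applied regardless of severity, and a cast would poorly explain the steady fall in scaling. Checking that unaffected skin stays constant as the setting moves would cover this.

My reading is that the setting controls perceived severity, and that scaling is simply harder to depict and grade at this resolution. Next, I'd have the same dermatologists score real photographs at both full and reduced resolution, mixed with generated ones, and rate realism too. If downsizing reduces scaling agreement, I'd train at higher resolution or on tighter crops. If agreement is equally modest on the originals, I'd give the raters reference examples. Then I'd broaden the range of patients and skin tones and test whether the illustrations help patients understand their progress.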